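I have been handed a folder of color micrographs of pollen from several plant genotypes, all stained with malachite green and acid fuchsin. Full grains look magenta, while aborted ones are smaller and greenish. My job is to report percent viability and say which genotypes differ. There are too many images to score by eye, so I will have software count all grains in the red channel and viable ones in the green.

My first instinct is one minimum particle area, low enough to keep aborted grains. But in some genotypes, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm, which register only in green. One per ten viable grains would turn 70% into 77%, and replicate slides could agree perfectly.

So I need two minimums. After measuring hand-classified objects, I will put the red one below the smallest aborted grain and the green one just below the smallest viable grain of any genotype. Then I will check on overlays that each green object is a whole grain.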